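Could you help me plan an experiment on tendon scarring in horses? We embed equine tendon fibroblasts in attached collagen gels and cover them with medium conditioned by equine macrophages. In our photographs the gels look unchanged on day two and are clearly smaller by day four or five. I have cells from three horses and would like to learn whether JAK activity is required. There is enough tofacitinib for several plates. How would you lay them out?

Most people would put the drug in with the conditioned medium and return on day five. With such a long lag, that risks a false negative. In fibroblast–monocyte gels, tofacitinib can fail when given at setup yet block most contraction when given a day later, while TGF-β receptor inhibition can need the early start. That evidence is limited and may not transfer to horses, so find your own window.

First, photograph untreated gels twice daily to locate the onset. Then spread first additions across the lag. If shrinking begins near 72 h, give separate triplicates 1 µM at 0, 24 or 48 h, matching vehicle at each time. Pipette into the medium already present so that you keep its secreted factors. Include gels in unconditioned medium as a baseline.

Express area lost as a percentage of starting area, and compare each schedule with vehicle within each horse. A repeatedly dosed arm helps reveal fading drug activity, but cannot replace the delayed arms, because early exposure might itself alter the response. Trust a negative only after parallel gels show suppressed phospho-STAT3.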